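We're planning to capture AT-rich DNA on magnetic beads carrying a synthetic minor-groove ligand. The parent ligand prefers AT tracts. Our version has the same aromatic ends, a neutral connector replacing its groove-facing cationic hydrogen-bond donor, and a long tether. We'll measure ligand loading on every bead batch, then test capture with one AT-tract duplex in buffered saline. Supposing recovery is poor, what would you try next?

Best answer. Failed coupling is what most people would suggest, but your loading measurement will already answer that.

I'd look at the assumption that a ligand keeps its favourite sequence after losing a group that faces the DNA. Such a group can do two jobs, stabilising one complex and spoiling others. Once it's gone, the intended partner binds less well, excluded partners bind better, and the remaining framework decides which wins.

Your donor could be attracted to the electronegative AT-rich groove and blocked by guanine's amino group. If so, poor recovery might mean that the beads now prefer other DNA. Adding more beads could then enrich the wrong fragments from a real sample.

Removing a recognition group can reverse selectivity outright. A neutral analog of the crosslinker colibactin favours GC-centered sites over the native AT-rich one, probably for this reason. That's one imperfectly controlled example, and your ligand binds without reacting, so treat it as a suspicion. Make equal-length, single-site duplexes containing your tract and single and double GC substitutions at its center and flanks. Measure binding of the free parent and free derivative in the same buffer, below saturation, and rank the duplexes for each. Then repeat with your beads, including ligand-free beads for background. Uniformly weak binding would suggest lost affinity, whereas GC variants overtaking the AT tract would show reversal. In that case, return to a ligand that retains the donor before attempting AT enrichment.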